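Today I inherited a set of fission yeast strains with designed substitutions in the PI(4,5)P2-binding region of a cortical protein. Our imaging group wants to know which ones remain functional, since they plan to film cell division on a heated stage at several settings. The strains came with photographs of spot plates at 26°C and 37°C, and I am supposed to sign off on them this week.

I can vouch only for the temperatures photographed. In budding yeast, some lipid-pocket mutants fail at 35°C yet grow at 37°C, possibly because heat supplies more PI(4,5)P2. I do not know whether fission yeast does this, so I will check. Before approving or discarding anything, I will spot all the strains beside wild type at verified temperatures of 26, 30, 35, and 37°C, plus the planned stage settings. I will repeat any reversal and report each temperature separately. Until then, my record will say that intermediate temperatures are untested.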